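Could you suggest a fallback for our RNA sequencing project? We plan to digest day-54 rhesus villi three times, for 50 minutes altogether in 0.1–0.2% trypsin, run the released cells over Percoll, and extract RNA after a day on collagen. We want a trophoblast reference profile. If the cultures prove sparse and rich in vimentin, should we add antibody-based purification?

Before buying antibodies, look at where your procedure first divides the material into kept and discarded portions. If that division depends on a property that varies among cells, it selects some kinds over others, and no later purification can restore the missing ones. Bead cleanup of DNA has this weakness: with too little alcohol, short strands remain in the waste liquid, however carefully you elute afterwards.

Your waste is the tissue remaining at minute 50. Your profile would describe the quickly shed minority, and you might blame its vimentin on fibroblasts.

At this gestational age, the early digests are heavily mixed with unidentified cells carrying both vimentin and cytokeratin 7 (CK7). Most useful trophoblasts arrive in rounds 4–8, possibly because mild trypsin must clear surface material first. Continue for five further rounds of 0.2% trypsin, each lasting 30 minutes at 37 °C with agitation, and bring each supernatant to 10% serum. Take only these through filtration, Percoll and plating, after which stromal cells should be rare. Stain a spare well for both markers at 24 hours, and extract RNA when at least 90% of cells show CK7 without vimentin.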